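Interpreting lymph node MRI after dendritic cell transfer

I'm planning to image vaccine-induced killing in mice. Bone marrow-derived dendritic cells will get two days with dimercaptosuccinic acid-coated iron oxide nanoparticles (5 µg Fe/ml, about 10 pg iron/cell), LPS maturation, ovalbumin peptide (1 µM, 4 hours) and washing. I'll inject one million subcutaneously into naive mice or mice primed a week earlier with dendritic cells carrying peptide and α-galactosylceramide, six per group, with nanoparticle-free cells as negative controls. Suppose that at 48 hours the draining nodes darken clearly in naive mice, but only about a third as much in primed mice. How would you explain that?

Node darkening reflects iron delivered by migrating cells, so the question is why less arrives after priming. Peptide-bearing dendritic cells with α-galactosylceramide recruit NKT cell help and induce a strong CD8 response, near its peak at one week. Assuming your peptide is SIINFEKL, the new cells are excellent targets for those effectors, which can reach the injection site and kill them before they leave.

One concern is that the iron changes migration or susceptibility to killing. However, 10 pg per cell is a moderate load, and both groups receive the same preparation, so a general migration defect would affect both. Clear darkening in naive mice shows that the cells still travel. To create a threefold difference, the label would have to act selectively in primed animals, which is unlikely when those animals were never immunised with particles.

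Iron also outlasts the cell carrying it. Cells killed after arrival could still darken the node, as could debris draining from the skin. Both would shrink the difference between groups, so they could lead you to underestimate killing but would not explain the reduction. Swelling of a previously primed node could dilute the signal, but would need to be roughly threefold to explain it all. You can check that on the same scans by comparing node volumes and total signal loss.

I would explain the result as vaccine-induced cytotoxic T cells killing the peptide-bearing dendritic cells, mainly before they reach the node, so that less iron arrives. The remaining darkening probably represents survivors plus some iron from dead cells. Don't translate one third of the darkening into exactly 67% killing, because signal is not linear in viable cell number. To demonstrate peptide specificity, give primed mice labelled cells without peptide, which should restore darkening towards the naive level.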